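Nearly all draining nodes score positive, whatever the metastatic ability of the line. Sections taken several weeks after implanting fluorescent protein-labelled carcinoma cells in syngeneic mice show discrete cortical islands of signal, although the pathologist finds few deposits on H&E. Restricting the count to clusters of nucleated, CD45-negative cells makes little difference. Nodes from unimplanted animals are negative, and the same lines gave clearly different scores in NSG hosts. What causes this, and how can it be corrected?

The likeliest cause is reporter protein retained on follicular dendritic cells (FDCs), regardless of metastasis. Immunocompetent hosts can raise antibodies against it, and it collects in follicles, probably as immune complexes. FDCs are nucleated, clustered and CD45-negative, so they pass your filter, while NSG mice lack both antibodies and mature FDC networks.

Reporters may differ, so confirm by staining for CD21/35, IgD or B220, and pan-cytokeratin. Captured reporter forms a keratin-negative, CD21/35-bright mesh within follicles, whereas true deposits are compact and usually begin subcapsularly. If the signal follows sinuses, check LYVE-1 for endothelial uptake and CD169 for macrophages.

Rescore blind with FDC networks excluded, requiring tumour morphology and keratin, provided your lines express it. Compare nodes from size-matched primaries to separate spread from growth. Anti-reporter antibodies will reproduce the artefact. Validate ambiguous groups by outgrowth culture or genomic qPCR for the reporter. In future, use a nuclear H2B fusion, reporter-tolerant hosts or unlabelled cells.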